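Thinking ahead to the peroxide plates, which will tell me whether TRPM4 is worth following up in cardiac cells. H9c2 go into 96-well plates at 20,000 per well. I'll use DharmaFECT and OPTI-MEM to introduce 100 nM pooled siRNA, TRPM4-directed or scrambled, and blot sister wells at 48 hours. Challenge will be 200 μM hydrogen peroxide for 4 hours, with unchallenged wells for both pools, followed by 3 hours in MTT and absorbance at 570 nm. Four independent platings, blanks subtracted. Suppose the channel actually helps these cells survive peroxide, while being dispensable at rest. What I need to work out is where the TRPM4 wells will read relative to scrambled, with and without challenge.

Living, metabolically active cells reduce MTT to purple formazan, so blank-subtracted absorbance at 570 nm roughly tracks how many functioning cells remain in a well. The TRPM4 pool should deplete the channel, with the 48-hour blot showing how far, while scrambled cells keep it.

Transfection with 100 nM siRNA can itself stress cells and might sensitise them to peroxide. Both pools get the same lipid and RNA load, though, so that burden is shared, and the unchallenged wells let me express each challenged reading as a fraction of its own baseline.

Without peroxide, the TRPM4 wells should read about the same as scrambled, because the cells do not need the channel at rest. With peroxide, both should fall, and the TRPM4 wells should fall further, because those cells have lost some of their protection. The expected order is therefore unchallenged scrambled and unchallenged TRPM4 together at the top, challenged scrambled below them, and challenged TRPM4 lowest.

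I can't put a number on the gap in advance, since it depends on the depth of knockdown and how much protection the channel provides. I'll calculate the challenged-to-unchallenged ratio for each pool within each plating and compare them as four paired results. A consistently lower ratio for TRPM4, with matching baselines and reduced protein on the blot, is what a protective channel predicts and would justify following it up.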